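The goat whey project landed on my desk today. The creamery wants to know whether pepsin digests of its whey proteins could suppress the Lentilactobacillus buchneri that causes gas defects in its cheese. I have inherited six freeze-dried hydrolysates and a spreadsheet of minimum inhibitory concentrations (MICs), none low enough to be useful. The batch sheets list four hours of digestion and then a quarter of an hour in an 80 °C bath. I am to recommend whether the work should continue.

The usual course would be to reject everything that misses the cut-off, but that would confuse a poor digest with a good one damaged in the hot bath. Heating to stop pepsin can leave lactoferrin digests some twenty times weaker than an alkaline stop does. I cannot take comfort from lactoferricin surviving heat, because other fragments may supply most of a crude mixture's activity. Whether mixed goat whey behaves this way is an open question, so I need to measure it.

I will remake the candidates and divide each digest in two. One portion gets the old treatment. The other gets 1 M NaOH, added slowly with stirring until the pH stays at 8.0, and no heat. After equalising pH and salt, I will freeze-dry the whole portions and read their MICs at the same endpoint, alongside undigested whey and an enzyme blank with matching salt.

If heated MIC over unheated MIC comes to at least four in independent preparations, I will treat the old ranking as unreliable. A single doubling could be noise. My recommendation will wait for the unheated values, and anything promising must then work in cheese.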